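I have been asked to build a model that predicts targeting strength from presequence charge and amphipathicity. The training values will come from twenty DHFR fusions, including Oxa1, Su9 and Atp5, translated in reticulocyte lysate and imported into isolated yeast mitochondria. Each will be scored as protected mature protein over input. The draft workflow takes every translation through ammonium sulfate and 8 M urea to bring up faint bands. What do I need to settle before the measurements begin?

My model will learn whatever the preparation does to these numbers, so that comes first. Precipitation followed by urea pushes Oxa1 and Su9 import down and Atp5 import up, and Oxa1's advantage over Atp5 disappears. If I train on such values, I could conclude that a feature is irrelevant just because the assay has hidden a real difference.

Could I correct for it afterward? I can't see how. The response of the other seventeen is unknown, and I can't infer it from strength. Dividing by input corrects for how much I add, but not for how well it imports.

So I need all twenty in their original lysates, added last to prewarmed, energized mitochondria. I'll use a strain with Tom70 and Tom71, since their absence impairs Oxa1-DHFR and spares Atp5-DHFR. Each construct gets the same time points, an input lane, proteinase K digestion and a control without membrane potential.

Treating only the faint constructs would mix two different measurements. I'm removing the denaturation step and fitting the model to untreated values alone.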